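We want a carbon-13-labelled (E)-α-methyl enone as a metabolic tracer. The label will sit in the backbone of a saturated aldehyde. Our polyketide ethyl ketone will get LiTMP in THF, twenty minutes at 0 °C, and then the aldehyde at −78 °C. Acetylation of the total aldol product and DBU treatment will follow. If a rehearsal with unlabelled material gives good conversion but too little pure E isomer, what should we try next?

Best answer: Washing out the label in base would be the obvious fear with deuterium, but your backbone carbon cannot exchange that way.

Look instead at the assumption that every form of an intermediate ends up in the same place. Unless a later reaction really does wipe out their differences, changing their relative amounts changes what you isolate. Conversion gives no warning, since the unwanted product consumes starting material too.

Your total aldol product is a set of diastereomers, and the spell at 0 °C probably changes which ones predominate, perhaps through enolate aggregation or geometry. If they eliminate differently, your missing E may simply be Z. Blaming recovery from the column would leave you spending expensive label on the wrong isomer. Check the crude enone spectrum for a second β-vinyl signal upfield of the E signal near δ 6.6.

Whatever the true mechanism, the temperature at which these enolates form can control the final double bond. Plan on roughly one part Z to three parts E if they exceed −30 °C, even with recooling, and don't count on additional DBU as a rescue.

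For the next rehearsal, stir the ketone (about 0.05 M) with 2 equivalents of LiTMP for half an hour at −78 °C. Replace the 0 °C stage with twenty minutes at an internal −50 °C, then recool for the addition. Carry this batch all the way to the enone, and confirm that the Z signal has shrunk before committing the labelled aldehyde.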